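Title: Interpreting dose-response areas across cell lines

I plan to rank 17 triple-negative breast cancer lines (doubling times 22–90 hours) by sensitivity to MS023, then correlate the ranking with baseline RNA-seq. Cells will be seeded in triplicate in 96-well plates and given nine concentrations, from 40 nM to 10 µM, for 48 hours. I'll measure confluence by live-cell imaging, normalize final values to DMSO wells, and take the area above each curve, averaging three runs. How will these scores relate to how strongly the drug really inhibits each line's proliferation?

They will substantially reflect division rate, making slow lines look resistant. In 48 hours, your fastest line doubles about 2.2 times and your slowest about 0.5 times. If MS023 halved both growth rates, final confluence would be roughly 47% and 83% of control, so identical effects would appear threefold different. MS023 also acts gradually as existing methyl marks are diluted or turned over, further penalizing slow lines. Your RNA-seq correlations could then pick out anything associated with fast growth, potentially including interferon genes.

Use your time-zero images to calculate growth-rate-corrected (GR) metrics, extend treatment to roughly three or four doublings per line while keeping controls subconfluent, and include doubling time as a covariate.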